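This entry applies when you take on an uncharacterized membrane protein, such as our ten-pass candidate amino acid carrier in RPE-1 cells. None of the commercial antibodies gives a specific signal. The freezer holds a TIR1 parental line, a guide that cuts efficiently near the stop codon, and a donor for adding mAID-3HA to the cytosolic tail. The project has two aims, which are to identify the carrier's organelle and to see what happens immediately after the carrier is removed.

1. **Make a second knock-in carrying 3HA alone, and use it to determine location.** Build it alongside the degron line with identical parent, guide, homology arms, linker and untranslated region. A degron can strand most of a carrier early in the secretory pathway, even on a tail that accepts small epitopes. Growth may stay normal because a little correctly delivered protein can be enough.

2. Co-stain the 3HA line with organelle markers throughout the cell cycle, since some destinations are occupied only briefly.

3. Image untreated degron cells in the same session, including endoplasmic reticulum and Golgi markers. Subtract background, then calculate HA signal inside each marker mask divided by whole-cell HA signal. Judge differences between lines against the spread among clones. Add long exposures, which can uncover a faint delivered pool. Agreement among degron clones alone is uninformative because they share the fusion.

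4. Run both lines on one blot. After allowing for tag mass, a changed balance of full-length and shorter bands suggests altered processing.

5. Where the patterns conflict, provisionally accept the 3HA result. Small tags can also interfere, so check another tag position or use mass spectrometry on fractionated untagged cells, particularly if 3HA also marks early secretory compartments.

6. Qualify the degron line for depletion. Even a misplaced fusion is usable if untreated cells behave normally, degradation is efficient and a degron-free copy rescues. Confirm the phenotype by independent knockdown. If the line fails, relocate the degron or switch systems.

7. Put untreated degron cells and auxin-treated parent into every molecular assay, because either the tag or the compound may shift the baseline.

This precaution rests on thin evidence. Its frequency in human cells is unknown, and tag size is not a proven cause, so let step 3 decide for your protein. Skip the extra line when the fusion matches an independently established location.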